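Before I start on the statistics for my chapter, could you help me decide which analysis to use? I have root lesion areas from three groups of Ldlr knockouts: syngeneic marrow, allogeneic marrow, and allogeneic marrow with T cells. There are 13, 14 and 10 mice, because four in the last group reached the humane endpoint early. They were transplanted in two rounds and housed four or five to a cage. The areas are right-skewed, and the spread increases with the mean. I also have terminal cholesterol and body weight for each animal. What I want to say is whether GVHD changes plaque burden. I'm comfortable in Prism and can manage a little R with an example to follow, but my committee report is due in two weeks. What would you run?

I'd analyse log lesion area with a mixed model that allows for round and cage.

1. Take natural logs, which should handle both the skew and the growing spread.

2. With one row per mouse and unique cage IDs, run:

```r
library(lmerTest); library(emmeans)
d <- read.csv("lesions.csv")
m <- lmer(log(area) ~ group + factor(round) + (1|cage), data=d)
e <- emmeans(m, "group", type="response")
summary(pairs(e), infer=TRUE)
plot(m); qqnorm(resid(m))
```

3. Make allogeneic marrow with versus without T cells your primary comparison, since that tests GVHD within one donor strain. Report the geometric mean ratio and 95% confidence interval, and plot every mouse. Comparing against syngeneic mice could hide harm, because marrow from a resistant strain such as BALB may itself shrink plaques. That doesn't always happen, so check by comparing your two marrow-only groups. Note that attributing a T cell effect to the mismatch would need a syngeneic group with T cells.

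4. Report the four early losses, showing any lesions separately because they had less time to develop. They were probably the sickest, so your conclusion applies to survivors.

5. Compare cholesterol and weight separately. GVHD can change both, so adjusting for them could remove part of your effect. Add cholesterol only in a secondary model.

A singular fit warning here means cage variance was estimated at zero, and you can carry on. If R holds you up, a main-effects two-way ANOVA on the logs in Prism (group and round) will do for the committee, provided you note that ignoring cage may overstate precision.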